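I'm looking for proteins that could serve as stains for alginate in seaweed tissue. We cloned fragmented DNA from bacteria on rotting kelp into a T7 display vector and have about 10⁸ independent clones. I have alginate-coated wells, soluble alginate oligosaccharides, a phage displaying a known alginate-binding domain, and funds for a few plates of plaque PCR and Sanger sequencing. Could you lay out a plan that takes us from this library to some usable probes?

The plaques you pick are a tiny sample of a pool shaped by repeated binding and regrowth. Sugar binding is often weak, and recombinants may grow slowly, so net gains can be modest even with several displayed copies per phage. At 15-fold per round, the customary three rounds bring a unique clone in your library to only one in 30,000. Plan for eight rounds.

1. Calculate n = log(target odds / starting odds) / log(E), where odds are f/(1−f) for clone fraction f, and E is enrichment per round, including amplification. With E at 10–15, going from 10⁻⁸ to 10% takes six or seven rounds.

2. Check E, since that range rests on little evidence. Dilute your known binder into insertless phage at several ratios down to 10⁻⁸, and follow successive rounds by plaque PCR.

3. Start with about 3,000 copies per clone, or 3 × 10¹¹ phages. Bind overnight at 4°C initially, and for two hours at 37°C in later rounds. Wash six times with Tween-containing buffer and three times without.

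4. Switch between 3% BSA and 5% skim milk every two rounds to discourage blocker binders.

5. Elute with your oligosaccharides for an hour at 37°C. Titer an aliquot, amplify the remainder, and archive every round.

6. Look for recurring insert sizes and sequence them, because titer alone is unreliable. Picking N plaques reveals a clone with probability 1−(1−f)^N, so expect empty early screens.

7. Test purified proteins, preferably in a multivalent assay such as a glycan array. Some enriched clones will not bind, and elution by alginate fragments does not establish specificity.

You may finish with a handful of sequences, mostly from abundant bacteria, and further rounds cannot rescue clones that competitors outpace. Shorten the schedule if your measured E is higher or binders emerge early.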